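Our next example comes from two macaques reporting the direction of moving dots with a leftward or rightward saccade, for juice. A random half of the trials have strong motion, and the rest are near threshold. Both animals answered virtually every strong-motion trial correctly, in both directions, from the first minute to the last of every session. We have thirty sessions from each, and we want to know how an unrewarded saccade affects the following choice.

Pooling misleads when animals spend stretches ignoring the stimulus and favouring one side. That can disguise switching as repetition, and calls for separating trials with a latent-state model. Here, though, such stretches would produce mistakes on the interleaved strong-motion trials, and there are virtually none.

So fit the ordinary logistic regression to all trials, using signed motion strength, session bias, and past rewarded and unrewarded choices. Negative error weights mean switching. As routine, confirm that error weights aren't flat and positive across lags, and that repetition doesn't grow over successive errors.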